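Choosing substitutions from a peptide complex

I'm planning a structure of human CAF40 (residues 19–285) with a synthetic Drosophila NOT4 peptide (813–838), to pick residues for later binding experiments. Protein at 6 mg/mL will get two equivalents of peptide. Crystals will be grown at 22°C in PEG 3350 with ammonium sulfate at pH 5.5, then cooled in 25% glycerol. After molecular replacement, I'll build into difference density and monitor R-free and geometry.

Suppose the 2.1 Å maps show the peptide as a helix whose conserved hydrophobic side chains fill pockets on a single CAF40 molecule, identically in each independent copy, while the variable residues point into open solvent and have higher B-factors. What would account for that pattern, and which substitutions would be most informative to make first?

An amphipathic helix binding through one face would produce this pattern. Buried side chains are ordered and conserved because they supply binding energy, whereas exposed ones can move and vary with little penalty.

Crystal packing could impose a pose on a short peptide, but it would have to reproduce that pose in every independent copy and selectively bury the conserved residues. With the pockets on one CAF40 molecule and the opposite face in open solvent, that is unlikely. The pH and sulfate could alter peripheral polar contacts, but are unlikely to create an entire complementary hydrophobic interface.

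The pattern is therefore best explained by a specific, conserved CAF40-binding motif. The first substitutions should individually change the two or three most deeply buried conserved hydrophobic residues to glutamate or aspartate, which should sharply weaken binding. Alanine replacements at the same positions will better rank their contributions, with less disturbance of the helix. An exposed variable residue changed to alanine provides a control that should retain binding. A reciprocal substitution in a CAF40 pocket, checked for normal folding, would then test the same interface from the other side.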